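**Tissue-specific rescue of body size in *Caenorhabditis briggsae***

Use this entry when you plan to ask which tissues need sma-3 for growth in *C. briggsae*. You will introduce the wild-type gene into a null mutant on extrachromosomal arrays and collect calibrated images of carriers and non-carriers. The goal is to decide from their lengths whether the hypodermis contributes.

The customary test uses one collagen promoter and treats short worms as a negative, which risks discarding a contributing tissue. In *C. elegans*, rol-6p::sma-3 can fail singly while strengthening rescue by pharyngeal constructs. Treat that as a possibility to check in *C. briggsae*.

1. Try elt-3p::gfp::sma-3 first, and confirm hypodermal fluorescence. It gives partial rescue in *C. elegans*, where 5–50 ng/μL is the working range.
2. Put the same cassette under the collagen and native promoters, matching dose and marker. Even *C. elegans* results differ between labs, so you need a local comparison.
3. Measure several healthy lines against siblings at two adult ages, to allow for slow development. Adapt the *C. elegans* schedule of 96 and 120 hours after egg laying at 20°C.
4. If the native construct fails too, fix the cassette or array, since the other negatives are then uninterpretable.
5. Retain a collagen driver that rescues, or otherwise use elt-3 if it works. If neither does, compare myo-2p::sma-3 plus marg-1p::sma-3 with and without the collagen construct before excluding the hypodermis.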